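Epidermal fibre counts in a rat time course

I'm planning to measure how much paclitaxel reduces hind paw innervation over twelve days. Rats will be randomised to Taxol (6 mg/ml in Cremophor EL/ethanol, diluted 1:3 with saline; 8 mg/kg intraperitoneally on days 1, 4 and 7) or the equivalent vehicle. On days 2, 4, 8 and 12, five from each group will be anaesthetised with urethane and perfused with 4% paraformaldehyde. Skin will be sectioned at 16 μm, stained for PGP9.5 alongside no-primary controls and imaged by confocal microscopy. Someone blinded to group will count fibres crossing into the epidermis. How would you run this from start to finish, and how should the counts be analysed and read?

Cremophor EL/ethanol is not entirely inert and could affect nerves. However, both groups receive the same amount on the same schedule, with controls at every time point, so any baseline shift is shared. The difference measures what paclitaxel adds, which is what you want.

Dose by current weight, collecting day 4 animals consistently before that day's injection. After perfusion, take the same plantar site from each rat, post-fix for a few hours, cryoprotect in sucrose and cut perpendicular to the surface. Stain balanced batches, confirm that no-primary controls are clean, and acquire z-stacks with fixed settings. In roughly four to six spaced sections per rat, count fibres crossing the dermal–epidermal junction, counting those that branch above it once, and divide by epidermal length.

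Average to one fibres/mm value per rat. Use two-way ANOVA for treatment, day and their interaction, with multiplicity-adjusted comparisons at each day. Report percentage loss against same-day vehicle, with confidence intervals. Expect little change on day 2, with loss most likely evident by days 8–12.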